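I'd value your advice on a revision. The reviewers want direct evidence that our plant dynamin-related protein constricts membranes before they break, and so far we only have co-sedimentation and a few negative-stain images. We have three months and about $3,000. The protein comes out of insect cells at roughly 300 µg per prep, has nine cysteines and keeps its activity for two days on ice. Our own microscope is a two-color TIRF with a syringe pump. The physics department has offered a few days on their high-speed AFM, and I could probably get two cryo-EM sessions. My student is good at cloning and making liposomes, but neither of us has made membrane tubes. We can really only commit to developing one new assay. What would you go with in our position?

I would develop supported membrane tubes on your TIRF, using fluorescent lipid and unlabeled protein. Tube fluorescence scales with radius, so you can watch a site dim and then break, establishing the order of events. It uses little protein, avoids labeling nine cysteines and should fit your budget.

1. Spend the first three weeks making tubes, following the Pucadyil lab's supported membrane tube (SMrT) protocol in Nature Protocols. Dry 1 to 2 nmol of lipid on a PEGylated coverslip, hydrate it in a flow cell, and draw out tubes with buffer flow. Use your best co-sedimentation mixture with 0.5 to 1% Texas Red-DHPE.
2. Calibrate the radius against the flat bilayer left where the lipid was deposited. Use an oxygen scavenger and confirm that illumination and flow alone do not break tubes.
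3. In weeks four to eight, try 0.2 to 1 µM protein with 1 mM GTP and magnesium, imaging at five to ten frames per second. Try both simultaneous addition and protein before GTP. At roughly 10 to 20 µg per chamber, shelf life is your main limit, so have coverslips ready before each prep.
4. Compare no nucleotide, a nonhydrolyzable analog and a GTPase-defective mutant, which your student should start cloning now. Aim for several dozen events across three preps, aligning the intensity traces to the moment of scission. Keep the last month for repeats and writing.

The main risk is that constriction is too brief to catch. Lowering the GTP concentration or temperature should help, as will cropping the camera field to image faster.

I would use the cryo-EM sessions on your existing protein and liposome mixtures, with and without nucleotide, to measure bilayer diameters directly. That needs little development and is your fallback if tubes are not working by week five, although snapshots cannot show that a constricted site goes on to break. I would pass on the AFM, because a few days could easily go entirely on optimizing the surface.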